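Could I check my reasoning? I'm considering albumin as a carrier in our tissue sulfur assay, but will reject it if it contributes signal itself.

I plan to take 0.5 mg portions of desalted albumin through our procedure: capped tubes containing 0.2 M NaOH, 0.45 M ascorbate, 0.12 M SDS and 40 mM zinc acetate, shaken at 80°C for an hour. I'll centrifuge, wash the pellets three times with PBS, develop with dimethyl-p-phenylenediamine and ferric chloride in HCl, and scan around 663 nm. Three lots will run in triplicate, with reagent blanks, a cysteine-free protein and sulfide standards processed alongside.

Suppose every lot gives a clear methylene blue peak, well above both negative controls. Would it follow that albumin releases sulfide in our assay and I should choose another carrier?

Let's follow an albumin molecule into the tube. It arrives with seventeen disulfide bonds, unfolds in SDS and spends an hour in hot alkali. Hydroxide can break those disulfides by elimination, leaving dehydroalanine and persulfides, which can release sulfide under these reducing conditions. Zinc traps that as zinc sulfide, which survives the washes and dissolves in the acidic developer to give methylene blue. As a rough estimate, 0.5 mg supplies 130 nanomoles of disulfide, so even modest conversion could be visible.

We might worry that the procedure has manufactured this sulfide. That would undermine a claim that native albumin carries persulfides or stored sulfide. Our question, though, is whether the carrier contributes signal, and it would meet the same hot alkali alongside the tissue. Sulfide made during digestion counts against it just as much as sulfide present beforehand.

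Could the colour come from something else? Protein carried into acid can scatter light, and residual SDS can shift the dye spectrum, but neither should create a distinct methylene blue band in a scan. Ascorbate could interfere with the ferric oxidation, but the washes remove most of it, and any remainder would tend to suppress colour. Albumin might instead help collect sulfide contaminating the reagents. However, zinc is already in large excess, and the cysteine-free protein checks for a general carrier effect. Desalting and agreement across three lots also make a stray soluble contaminant unlikely.

Finally, tissue could change how much sulfide albumin yields, and the standards may be recovered with a different efficiency. Those uncertainties would matter if we wanted to subtract a fixed background, but our rejection rule needs no exact yield.

So, given the result you describe, I am highly confident that albumin releases sulfide under these assay conditions and would risk inflating the tissue readings. We should run the test as planned and, if those peaks appear, choose another carrier.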